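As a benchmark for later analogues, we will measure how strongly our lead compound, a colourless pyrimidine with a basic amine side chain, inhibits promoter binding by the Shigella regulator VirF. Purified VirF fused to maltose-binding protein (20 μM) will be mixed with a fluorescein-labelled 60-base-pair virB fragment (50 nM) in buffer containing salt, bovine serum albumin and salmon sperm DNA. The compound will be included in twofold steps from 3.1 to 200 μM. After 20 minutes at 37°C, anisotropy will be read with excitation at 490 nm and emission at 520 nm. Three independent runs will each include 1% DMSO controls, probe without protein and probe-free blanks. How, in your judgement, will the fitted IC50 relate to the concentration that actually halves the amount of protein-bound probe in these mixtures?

I first need to know whether anisotropy tracks the bound fraction linearly. It does if free and bound probe are similarly bright. A twofold brightness difference could shift the midpoint by up to roughly twofold, but I would expect a much smaller change for fluorescein on a 60-base-pair duplex. A colourless compound should not absorb appreciably at 490 or 520 nm, and total intensity from the same readings would reveal quenching.

I also wonder whether the basic amine could bind DNA. To distort the readout, it would have to change the probe's tumbling or dye mobility substantially. That seems unlikely for a small amine in salt with carrier DNA present. If it displaced VirF by binding DNA, the loss of bound probe would still be real.

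Finally, 20 μM protein, albumin and carrier DNA could take up compound, raising the IC50 above the intrinsic dissociation constant. But that raises the added concentration needed to halve binding by the same amount, so it creates no discrepancy here.

I therefore expect the fitted IC50 to match the actual half-displacement concentration within ordinary experimental error. I would anchor the curve to the DMSO and protein-free controls and use it as a benchmark under these conditions.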